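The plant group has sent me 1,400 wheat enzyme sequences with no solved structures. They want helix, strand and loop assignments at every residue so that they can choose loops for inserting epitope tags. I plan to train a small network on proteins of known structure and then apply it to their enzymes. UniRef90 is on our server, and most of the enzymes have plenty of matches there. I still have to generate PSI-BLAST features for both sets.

Distant relatives can share a fold while differing in local structure, and each PSI-BLAST round draws in more of them. My colleagues need to know where the loops lie in these particular enzymes. The standard third-round profile probably blurs that information, perhaps at a cost of a point or two overall.

I'll therefore give the network the first and second profiles together. For training proteins and wheat enzymes alike, I'll search the whole sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and collect the `-out_ascii_pssm` files. I'll allow thousands of hits, or near-identical cereal sequences could fill the list. From each file I want the 20 log-odds columns, since the percentage columns tend to make poorer inputs. Both blocks go in unscaled alongside the one-hot encoding. A sigmoid would hide differences among high scores and might cost a little accuracy.

This advantage hasn't appeared everywhere. Before sending predictions, I'll compare the stack against individual rounds, including the third, on labelled validation chains, repeating across seeds and bootstrapping over chains.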